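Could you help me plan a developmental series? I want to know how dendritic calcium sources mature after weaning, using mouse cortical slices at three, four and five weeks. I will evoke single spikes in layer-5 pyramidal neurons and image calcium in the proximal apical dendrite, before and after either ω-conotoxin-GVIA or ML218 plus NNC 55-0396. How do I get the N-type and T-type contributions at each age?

Ordinarily you would subtract, but that assumes an unaltered spike. In these dendrites, N-type block broadens the spike and increases calcium, while your T-type pair reduces both spike height and calcium. Findings vary between labs, so record voltage where you image, comparing height and width before and after each treatment and vehicle at every age. Calculate (before − after)/before for calcium. Call it an approximate share only when the block is selective, calcium falls and the spike holds steady. Plot everything else against age as drug-sensitive fractions, without ranking subtypes.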